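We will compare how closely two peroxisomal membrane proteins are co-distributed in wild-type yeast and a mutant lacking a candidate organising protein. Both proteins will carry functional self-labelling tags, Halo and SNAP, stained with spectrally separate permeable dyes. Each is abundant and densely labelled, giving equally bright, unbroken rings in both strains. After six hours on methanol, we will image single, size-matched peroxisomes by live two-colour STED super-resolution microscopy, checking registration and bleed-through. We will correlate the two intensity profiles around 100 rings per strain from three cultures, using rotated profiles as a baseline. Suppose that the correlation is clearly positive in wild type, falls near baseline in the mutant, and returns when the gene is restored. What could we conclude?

A correlation between the two profiles could first arise, or disappear, during labelling. Sparse staining turns a continuous distribution into random spots, and lower counts pull a correlation towards zero. Here both proteins are densely labelled and give equally bright, unbroken rings in both strains, so extra counting noise is an unlikely explanation for the mutant result. The tags are also functional and common to both strains.

During imaging, bleed-through could copy one channel into the other, while misregistration could separate signals that belong together. Both are being checked. Movement and uneven illumination can also affect the profiles, but to produce this pattern they would have to change with deletion and revert with restoration. Nothing described suggests that, and bright, continuous rings give little reason to suspect substantial blurring.

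Membrane geometry is a more plausible source of shared signal. Wherever more membrane lies within the focal volume, both channels brighten, and rotating one profile would not correct for this. However, selecting single peroxisomes removes overlap with neighbouring ones, and matching their size makes curvature and optical sectioning comparable. Any correlation due simply to imaging a ring should therefore persist in the mutant, which instead falls near baseline. Gene-dependent folding below the resolution limit remains conceivable, but nothing here points to it.

In the analysis, neighbouring pixels are not independent, but rotation preserves each profile's smoothness and so supplies an appropriate baseline. Rings from one culture also share a history, making the three cultures the biological replicates. That limits the precision of the effect size, although a clear loss followed by recovery is hard to attribute to culture variation. Restoration also argues strongly against an unrelated mutation.

It is reasonable to conclude, with good confidence, that the candidate is required, directly or indirectly, for the normal co-distribution of these two proteins around the peroxisomal membrane, at the resolution achieved and after six hours on methanol. The comparison supports that reading and can go ahead as planned.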